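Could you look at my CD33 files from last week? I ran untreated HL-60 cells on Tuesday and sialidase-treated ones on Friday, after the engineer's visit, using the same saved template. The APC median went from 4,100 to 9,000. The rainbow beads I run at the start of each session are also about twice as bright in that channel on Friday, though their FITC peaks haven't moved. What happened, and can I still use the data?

The likeliest explanation is that the engineer changed the sensitivity of the APC channel. The beads never saw sialidase, yet they doubled too. With FITC unchanged, I'd suspect realignment or replacement of the red laser, followed by a change to the APC detector or filter. A saved template can't protect against these, and settings linked to instrument QC may also have shifted the voltage.

Your cells rose 2.2-fold and the beads about twofold, leaving roughly 10%, which is within ordinary day-to-day staining variation. I only have your numbers to go on, so check the following in the files.

1. Compare the APC voltage or gain recorded on each day. If it matches, look at the other red laser channels. A shift in all of them points to the laser, while APC alone points to its detector or filter. The service report should confirm which.

2. Check that the bead peaks bracketing your cells all moved by the same factor and are on scale. If so, divide Friday's medians by that exact factor. Otherwise, use the peaks to build a calibration curve between days.

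3. Apply the correction to your unstained controls too, and subtract each day's background. If this was a multicolour panel, use compensation controls from the matching day.

You can use the corrected data as a preliminary result showing no large change in CD33 staining. They can't establish or exclude a small effect, because treatment and day are confounded.

To settle it, split one culture into sialidase and mock treatments, then stain and acquire them together, on three separate occasions. Include SNA or MAL II staining, which should fall, or PNA, which should rise, to show that the enzyme worked. If a small increase persists, try a second CD33 clone, since removing sialic acid can improve epitope access without changing the amount of protein.

Before that run, set new bead target values, and warn anyone whose experiment spans the service visit.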